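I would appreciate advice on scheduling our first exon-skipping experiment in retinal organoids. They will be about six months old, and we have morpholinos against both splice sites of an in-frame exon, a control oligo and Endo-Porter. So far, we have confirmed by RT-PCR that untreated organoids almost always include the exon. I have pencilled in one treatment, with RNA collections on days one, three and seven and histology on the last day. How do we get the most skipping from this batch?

The most valuable change is to extend your calendar to at least four weeks. A one-week schedule would usually catch the peak in a monolayer, but in tissue this mature you may see only the start of the response and wrongly conclude that the oligos failed.

Begin with a small, quick concentration series to pick the better oligo. You may need toxic concentrations to tell them apart, so choose the working concentration separately, using lactate dehydrogenase release. I would start at 10 µM however unimpressive the first gel looks. From 25 µM upward, faster skipping comes with increasing harm.

For the main run, treat one group on day zero only and another on days 0, 7, 14 and 21. Mirror both with your control oligo. Write down when you replace medium, since that limits exposure to the single dose. Collect weekly through day 28, always taking controls of the same age because natural inclusion can drift.

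For every sample, work out 100 × skipped / (skipped + full-length). By the end, you might see about one transcript in three skipped after the lone dose, and better than one in two after repeated doses. Should day 28 be highest, you will need later collections to find the maximum. Should it be inadequate, keep going or dose again before considering a higher concentration.

Back up the gels with quantitative PCR for exon-containing and total transcript. Given your nearly complete inclusion, the percentage decline in the first should roughly equal percent skipping, provided the second stays level.

Move histology to day 28 or beyond, as outer segment changes can appear late. Measure protein too, since preserving the reading frame does not guarantee normal abundance. You will need a knockdown of all isoforms to help distinguish loss of the exon from loss of protein.

Little evidence underlies these numbers, so rely on your weekly samples. Cell division, another chemistry or delivery route, or nonsense-mediated decay of the skipped product could all change the pattern.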